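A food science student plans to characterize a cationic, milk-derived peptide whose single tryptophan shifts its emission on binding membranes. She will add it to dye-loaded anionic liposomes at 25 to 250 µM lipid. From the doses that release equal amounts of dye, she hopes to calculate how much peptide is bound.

Why isn't leakage enough?

For L18W-PGLa on POPE:POPG, leakage yields partition coefficients up to about eight times tryptophan's. Her peptide may show a gap too.

What should she measure first?

She should resolve dye-free emission into free and bound bands throughout her concentrations. The free band's amplitude, scaled against a buffer standard, gives free peptide, and subtraction from the total gives bound.

Which estimate should she keep?

She should test both against vesicle-free supernatants at two or three matching compositions, with a lipid-free recovery control, keeping the spectra if they agree with the supernatants and otherwise using the supernatants.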